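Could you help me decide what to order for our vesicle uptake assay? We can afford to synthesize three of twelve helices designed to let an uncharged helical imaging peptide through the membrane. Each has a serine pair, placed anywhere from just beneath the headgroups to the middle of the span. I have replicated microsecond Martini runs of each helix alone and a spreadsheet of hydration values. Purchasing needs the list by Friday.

Your serines sit at different depths, so the spreadsheet could steer the order wrong. Hydration favors intermediate positions, while central residues can help more by depleting core lipid tails without bringing water in.

First, exclude helices that stop spanning the membrane, and run a matching, fully hydrophobic reference.

Next comes the decisive measurement. Average the tail beads lying within 2.0 nm of each helix laterally and 0.5 nm of the bilayer center vertically, then subtract that from the reference value. Shortlist the largest losses, however dry those designs look.

Separate near ties by excess water over the reference, counted within 2.5 nm laterally and 2.0 nm of the center. Differences may be only a few percent, so if replica errors obscure them, choose the deeper pair.

This screen is unvalidated, and labs have had mixed success with it. Before ordering, check the finalists and your wettest helix by computing the imaging peptide's transmembrane free energy relative to its adsorbed state. For one peptide, lower values indicate lower barriers.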